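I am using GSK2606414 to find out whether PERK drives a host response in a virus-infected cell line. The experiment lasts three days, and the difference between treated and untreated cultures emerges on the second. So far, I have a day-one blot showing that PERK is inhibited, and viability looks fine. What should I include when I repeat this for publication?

Above all, blot phosphorylated and total IRE1α alongside PERK on every day that you score the response. You might expect IRE1α to hold steady or compensate, but it can decline. In Zika-infected A549 cells, this compound partly suppresses its phosphorylation at 48 and 72 hours, which a 24-hour blot misses. The evidence covers one cell line and strain, and the mechanism is unresolved, so check your own system.

Run mock, infected and tunicamycin conditions, each with and without compound, in at least three independent experiments. Include a loading control, and look for loss of the upper PERK band. Don't substitute ATF4 or XBP1 splicing, which can disappear while the sensors are still phosphorylated.

For each day, take R as phospho-IRE1α over total IRE1α and compute percent inhibition as 100 × (1 − treated R / vehicle R). Use a paired test on log ratios, and watch for falling totals, which inflate R.

If IRE1α changes, try a dose series on that day. Should no dose separate the sensors, report both as affected and see whether PERK depletion reproduces your phenotype.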